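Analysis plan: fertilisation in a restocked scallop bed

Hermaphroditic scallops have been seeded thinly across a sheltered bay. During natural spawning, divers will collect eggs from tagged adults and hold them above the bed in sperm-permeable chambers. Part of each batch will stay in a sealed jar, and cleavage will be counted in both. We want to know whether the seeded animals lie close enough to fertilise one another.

The primary outcome will rest on larval genotypes, because collected eggs may carry their parent's sperm. Subtracting the jar count is unsafe: in corals that can self, a few percent fertilisation can be entirely selfing even when sealed controls show none. Selfing can also begin hours late, after controls are scored. That evidence is limited and may not transfer to scallops, so we will recount jars and chambers several hours later.

We will keep each donor's eggs separate, sample tissue from donors and ripe neighbours, and hold washed, sperm-free eggs to check for parthenogenesis. Adults and larvae will be typed at several hundred filtered SNPs. Paternity analysis will include the mother as a candidate father and allow for genotyping error and unsampled fathers. Selfed larvae should carry only maternal alleles and retain about half her heterozygous loci, whereas outcrossed larvae carry non-maternal alleles.

For each chamber, we will report total fertilisation multiplied by the outcrossed fraction of genotyped larvae. Where genotyping fails, we will report the total as an upper bound that could all be selfing.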